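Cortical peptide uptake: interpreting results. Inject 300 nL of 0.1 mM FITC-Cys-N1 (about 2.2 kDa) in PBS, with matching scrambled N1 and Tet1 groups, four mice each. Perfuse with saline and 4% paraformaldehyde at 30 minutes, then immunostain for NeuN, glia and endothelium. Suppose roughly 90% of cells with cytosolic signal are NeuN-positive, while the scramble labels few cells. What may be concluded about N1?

A peptide injected into cortex spreads through the extracellular space, where it meets neurons, glia and vessels. Perfusion fixation preserves peptide that is cross-linked or trapped in place, while much of the free material is lost. The FITC signal therefore reports which cells took up and retained label over 30 minutes, and the immunostains identify those cells.

Cells injured by the needle can admit label indiscriminately, and fixation can redistribute small peptides. However, the scramble has the same size, composition and dye, and undergoes the same injection and processing. If damage or fixation alone were filling cells, it should label them about as well as N1 does. Its sparse labelling argues against both explanations. Neuronal abundance does not account for the result either, since neurons make up roughly half to two-thirds of mouse cortical cells, well short of 90%.

Provided the pattern holds across the four mice, N1 may be concluded to accumulate preferentially in cortical neurons, in a sequence-dependent way, within 30 minutes of local injection. The glial and endothelial stains will help identify the remaining tenth of labelled cells, and Tet1 shows how N1 compares with another neuron-targeting peptide under the same conditions. The 90% figure describes selectivity, meaning the share of labelled cells that are neurons. Efficiency is a separate number, obtained by counting the share of neurons within the injected region that carry label.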